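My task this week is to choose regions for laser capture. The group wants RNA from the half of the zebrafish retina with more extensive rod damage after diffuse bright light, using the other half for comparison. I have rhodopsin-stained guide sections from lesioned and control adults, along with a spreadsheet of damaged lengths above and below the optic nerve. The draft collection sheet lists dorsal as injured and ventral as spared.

Those labels could be backward, and the expression analysis would inherit the mistake. The nerve lies ventrally, so central rod damage above it may belong mostly to the ventral half.

Before cutting, I will trace each guide section between its margins and mark half the arc length. I will outline where rhodopsin falls by at least 50% against matched control positions, then measure how much of that stretch lies on each side of my mark. That determines the labels, and neither half is spared if the band crosses it. Cones would need their own maps.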